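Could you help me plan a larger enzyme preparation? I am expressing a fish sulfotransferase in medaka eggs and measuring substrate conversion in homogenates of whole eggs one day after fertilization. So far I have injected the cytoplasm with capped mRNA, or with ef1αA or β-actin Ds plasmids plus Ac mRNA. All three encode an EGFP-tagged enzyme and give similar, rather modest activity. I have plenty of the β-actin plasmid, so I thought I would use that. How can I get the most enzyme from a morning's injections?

Use the ef1αA plasmid, and inject it into the yolk. Your homogenate includes protein made outside the embryo, so the usual reason for targeting the cell does not apply. Your constructs tie in the cytoplasm, but in yolk ef1αA gives about 3.5 times as much activity, while mRNA gains little and β-actin drops somewhat. You need both the promoter and the site.

Prepare 10 ng/µL plasmid with 100 ng/µL Ac mRNA, and deliver 2–4 nL into the yolk of one-cell eggs, without orienting them. Expect to lose about a third, so inject a quarter more than usual. Even after those losses, the return per injected egg is about threefold.

Keep them at 28°C and collect at one day, before activity declines. Choose fluorescent eggs, which should glow mainly in the yolk. Homogenize 40, yolk included, in 50 µL of buffer, and assay the cleared supernatant beside uninjected controls.

The evidence is limited to one reporter and strain, so inject some sibling eggs cytoplasmically and compare sulfotransferase activity per unit of total protein.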